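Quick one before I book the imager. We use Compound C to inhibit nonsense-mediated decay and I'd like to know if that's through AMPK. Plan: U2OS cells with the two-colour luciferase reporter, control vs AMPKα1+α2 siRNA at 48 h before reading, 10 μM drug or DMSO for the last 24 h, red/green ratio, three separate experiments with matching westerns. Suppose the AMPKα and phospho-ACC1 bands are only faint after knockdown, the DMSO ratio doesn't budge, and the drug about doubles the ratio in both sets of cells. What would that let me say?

The main concern is that siRNA leaves some AMPK behind, and that this remnant could carry the drug's effect. The direction of the drug's action matters here. Compound C inhibits AMPK, so if losing AMPK activity doubles the ratio, knockdown should itself raise the DMSO ratio and leave less for the drug to do. For residual kinase to explain the supposed result, a small fraction of normal activity would have to sustain decay fully, with the drug then removing just that last fraction. Such a threshold is possible, but faint phospho-ACC1 shows that signalling to a sensitive substrate has already fallen substantially, with neither a baseline shift nor a smaller drug response. Compound C also inhibits many other kinases at 10 μM, making another target much more likely.

Timing is a smaller concern, since the drug goes on only 24 hours after the siRNA, when depletion may be incomplete. To conceal AMPK dependence, however, the knockdown would have to take effect so late that the reporter had almost no time to respond. Both AMPKα and phospho-ACC1 being faint by 48 hours suggests a decline over much of the treatment window, which should produce at least a partial rise.

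The result would therefore support saying that Compound C inhibits nonsense-mediated decay, as measured by this reporter in U2OS cells, independently of AMPK, and that substantial AMPK depletion does not alter basal reporter decay. The evidence is the unchanged DMSO ratio together with the undiminished twofold response, backed by the westerns. It would not identify the real target. An α1/α2 double knockout would be needed only to exclude a role for trace activity formally, so the imager can be booked for the plan as it stands.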